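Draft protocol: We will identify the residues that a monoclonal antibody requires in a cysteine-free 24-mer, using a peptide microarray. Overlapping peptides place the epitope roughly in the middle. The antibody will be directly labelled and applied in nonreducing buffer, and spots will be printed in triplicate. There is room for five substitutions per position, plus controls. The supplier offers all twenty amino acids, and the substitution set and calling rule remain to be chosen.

Comments: Cross-reaction from a secondary antibody can be ignored, since the primary carries the label. More important is that a few replacements will speak for each position. If one of them changes the signal wherever it is introduced, its effect can be mistaken for the importance of the residue removed. With only five per position, such a replacement could help turn flanking residues into false contacts.

Cysteine is the one to suspect. In the DNA-barcoded assay PepSeq, a single cysteine tends to cut enrichment even well away from the epitope, instead of improving it by dimerisation. Disulfides might explain this, but that hasn't been tested. Other flanking substitutions there cause sizeable shifts with no consistent direction. Neither pattern is established for immobilised peptides, so the array should carry its own check.

1. Choose five varied replacements other than cysteine, such as alanine, aspartate, lysine, leucine and serine, using glycine where one matches the parent.
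2. Include wild type and plenty of nonbinding peptides.
3. Among the controls, place cysteine at several distant positions. A general penalty should lower most of these spots.
4. Use the spread of the other flanking variants to judge how much context alone moves fluorescence.
5. Call a position critical only if most replacements abolish binding, and check the calls against trimmed peptides.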